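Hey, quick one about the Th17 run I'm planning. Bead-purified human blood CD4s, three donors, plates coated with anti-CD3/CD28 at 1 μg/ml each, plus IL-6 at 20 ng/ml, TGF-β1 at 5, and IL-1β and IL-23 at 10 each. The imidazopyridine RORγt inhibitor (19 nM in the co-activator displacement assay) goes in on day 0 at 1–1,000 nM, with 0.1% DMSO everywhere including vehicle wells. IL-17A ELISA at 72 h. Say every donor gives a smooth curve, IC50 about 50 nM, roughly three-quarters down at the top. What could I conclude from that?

The ELISA measures IL-17A accumulated over 72 hours, which depends on both the number of producing cells and the output of each. DMSO is matched, and a small molecule at these concentrations is unlikely to disturb antibody detection appreciably.

Killing or slowing the T cells could lower that signal with no RORγt inhibition at all. To explain this curve, however, the compound would have to remove or disable a large share of the producers at around 50 nM in every donor. General toxicity from drug-like compounds more usually appears at micromolar concentrations and tends to fall steeply towards zero. Here the midpoint is within threefold of the biochemical potency, an ordinary shift given protein binding and cell entry, and the top dose, twenty times the IC50, still leaves a quarter of the signal. Toxicity is therefore an unlikely main explanation, although a small contribution at 1 µM is possible. Viable counts and IL-2 or IFN-γ from the same wells would check that cheaply.

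The source of the cytokine affects the wording more. Total blood CD4 cells include memory Th17 cells, which respond quickly, whereas naive human cells make little IL-17A within three days. Most of the signal will therefore come from already committed cells, so the experiment says little about blocking new differentiation. The residual quarter could reasonably reflect early secretion or transcription that depends less on RORγt.

The supported conclusion is that the compound potently inhibits IL-17A production by primary human CD4 T cells under Th17-polarising conditions, with an IC50 of about 50 nM and roughly 75% inhibition at 1 µM across three donors. RORγt inhibition is the likeliest explanation, given the agreement with the displacement assay. A claim specifically about Th17 differentiation would need sorted naive cells and a longer culture.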